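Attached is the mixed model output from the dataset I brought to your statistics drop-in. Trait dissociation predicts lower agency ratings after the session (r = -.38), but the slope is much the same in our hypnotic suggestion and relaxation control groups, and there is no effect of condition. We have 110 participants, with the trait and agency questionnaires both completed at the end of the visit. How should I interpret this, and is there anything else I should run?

People higher in trait dissociation report less agency, with no evidence that hypnotic suggestion changes that relationship. I can't see the attachment here, but an r of -.38 in 110 people is a moderate association, with a 95% interval of roughly -.53 to -.21. Nothing you describe suggests a faulty analysis.

The main limitation is that both questionnaires were completed together at the end. Dissociative people may feel less agency generally, or respond more to both procedures, and without a baseline you can't separate those. Overlapping items and shared response style could also inflate the correlation, and the session may have coloured the trait answers. I'd describe it as an association and avoid "predicts".

Be cautious about the nulls too. With about 55 per group, you had 80% power for a difference of around d = 0.54, and little power for a modest difference in slopes. Relaxation also shares a good deal with a hypnotic induction, so both groups may have shifted. Report the condition effect and interaction with confidence intervals, centring the trait score so that the condition effect refers to an average participant.

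I'd run a few checks. Plot the data by group, looking for ceiling effects and influential high scorers, and confirm the result with a Spearman correlation, since dissociation scores are usually skewed. Repeat the analysis without trait items about control or acting automatically; if the association survives, simple item overlap is unlikely to explain it. Compare trait scores between conditions, and examine any manipulation check to see whether the suggestion worked. If each person contributes one agency score and there is no clustering, ordinary regression is sufficient. Add an equivalence test only if you want to claim that any condition effect is small.

Then write it up. For the next study, measure trait dissociation and hypnotic suggestibility on a separate day, collect agency ratings before and after, and ask how involuntary each suggested response felt.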